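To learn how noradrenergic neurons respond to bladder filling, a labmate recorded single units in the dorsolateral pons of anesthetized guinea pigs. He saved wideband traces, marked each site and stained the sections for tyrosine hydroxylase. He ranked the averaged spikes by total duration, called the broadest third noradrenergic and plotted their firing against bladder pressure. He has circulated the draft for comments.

The grouping needs to be redone before the pressure plot can be interpreted. An ordinary biphasic spike can be slow throughout, which puts it in the broadest third, while a noradrenergic-type spike of modest duration can be left out. Adding a notch requirement would not help, since many likely noradrenergic cells have none. The more useful feature is how long the trough lags relative to the first phase.

He should start by passing every trace through the same 0.3–3 kHz filter, averaging again and flipping waveforms as needed so that the main peak points up. From a consistently chosen onset, he should measure the time to the zero crossing after that peak, D2, and the time to the trough that follows, D3. Dividing D3 by D2 gives a number that stays the same when a spike is merely stretched. Ordinary units should fall near 1.5, and he should recheck his landmarks if they do not.

Next, a scatterplot of D3 against D2 should show ordinary units along a line, with any late-trough units above it. Ratios over about 1.7 make a cell a candidate. That figure is a tentative one from rats, so he needs to reset it at the gap in his own ratio histogram, with the bladder responses hidden. A histogram without a gap would mean that he should not split the cells this way.

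Only candidates recorded among tyrosine hydroxylase-positive neurons should be labeled putative noradrenergic, with everything else grouped as other. Slow, regular firing offers some support, although waking reference rates may not carry over to anesthesia.

Finally, he should compare each ratio at low and high firing rates, because it can creep upward as a cell speeds up. He can then redraw the pressure plot with borderline cells assigned each way. If the conclusion requires certain identity, he will need juxtacellular labeling.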